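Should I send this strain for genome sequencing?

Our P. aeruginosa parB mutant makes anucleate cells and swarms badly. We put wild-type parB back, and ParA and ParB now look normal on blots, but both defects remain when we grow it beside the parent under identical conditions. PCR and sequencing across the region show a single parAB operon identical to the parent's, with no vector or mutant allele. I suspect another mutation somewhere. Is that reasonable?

A hasty report would blame the remaining defects on parB, although they have outlasted its repair. Your suspicion is reasonable, and I would sequence the genome.

Failed rescue is misleading when the good gene sits on a plasmid or within a single-crossover duplication. An integrant can keep missegregating chromosomes and swarming poorly despite convincing ParA and ParB bands, possibly because their balance or timing is slightly wrong. With that kind of strain, you would first need to recover the original gene arrangement.

Your sequence shows that you already have that arrangement. With one wild-type operon and nothing left over, there is no added copy to explain the failure. You have also matched the growth conditions, so the usual interpretation applies.

Sequence the repaired strain, the original mutant and your own stock of the parent. Look for variants and rearrangements shared by the first two and absent from the third. Then correct the candidates individually and repeat the nucleoid counts and swarm plates. The parB mutation may still have effects of its own, which a fresh mutant would help reveal.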